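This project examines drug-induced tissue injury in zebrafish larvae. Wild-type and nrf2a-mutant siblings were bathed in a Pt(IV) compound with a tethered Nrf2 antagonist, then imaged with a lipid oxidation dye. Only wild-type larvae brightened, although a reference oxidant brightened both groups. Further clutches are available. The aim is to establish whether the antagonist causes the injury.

**Analysis plan.** Mutants may reduce the compound poorly and so escape both payloads, which imaging alone cannot reveal. The primary comparison will therefore be uptake (total platinum in washed larvae) and release (DNA-bound/total platinum) between genotypes at three times. A free cisplatin arm will bypass reduction.

We will infer Nrf2 dependence only if both measures match. Lower release despite equivalent uptake will indicate impaired activation. Glutathione will remain descriptive, because protein cysteines can also reduce Pt(IV). Cell culture evidence is inconsistent, so this possibility must be tested in the larvae themselves.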